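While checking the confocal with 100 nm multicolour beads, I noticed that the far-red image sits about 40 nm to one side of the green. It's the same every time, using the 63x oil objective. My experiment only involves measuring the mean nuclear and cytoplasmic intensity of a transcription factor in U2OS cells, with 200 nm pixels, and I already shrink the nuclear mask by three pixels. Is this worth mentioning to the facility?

There's no need to report it as a fault. A steady 40 nm offset between green and far-red is normal chromatic shift for a good 63x oil objective.

It won't matter for your measurement either. The shift is a fifth of a pixel, and your three-pixel erosion gives you a 600 nm margin, fifteen times the offset. Provided your cytoplasmic region also starts two or three pixels outside the original nuclear boundary, you can carry on without any correction.

Keep the bead images as a baseline. They'd be useful if the shift ever grows, or if you move on to fine colocalisation or distances between spots, where you would want to register the channels.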